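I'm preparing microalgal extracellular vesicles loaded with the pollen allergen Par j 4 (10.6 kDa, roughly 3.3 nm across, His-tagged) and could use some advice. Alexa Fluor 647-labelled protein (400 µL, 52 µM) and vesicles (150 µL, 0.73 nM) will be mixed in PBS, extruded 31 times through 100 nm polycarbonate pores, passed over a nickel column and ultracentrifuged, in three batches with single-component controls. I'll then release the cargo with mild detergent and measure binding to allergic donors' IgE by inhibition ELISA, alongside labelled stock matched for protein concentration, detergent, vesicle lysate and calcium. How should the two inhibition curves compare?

A misleading result with clean controls would most plausibly arise from something experienced only by the cargo, since the reference already shares its label, detergent, lysate and calcium. The calcium match matters because Par j 4 is an EF-hand protein whose IgE binding can depend on bound calcium. Any loss during handling should reverse in the common assay buffer.

The first unshared step is extrusion, which might unfold the protein. Shear rates in the pores could reach roughly a million to ten million per second, giving stresses of 1 to 10 kPa. Acting on a molecule 3.3 nm across, these supply roughly a twentieth of the thermal energy or less, far below that needed for unfolding. Thirty-one passes do not add up to a larger force. Adsorption at surfaces could damage a small fraction, but a twofold curve shift would require about half of the recovered protein to be irreversibly inactive. That is unlikely for a small, soluble protein that readily refolds.

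The second possibility is an error in the concentration match. The mixture contains about 38 µM protein and 7 × 10¹⁰ vesicles. Passive capture would put roughly ten molecules in each 100 nm vesicle, totalling about 1 pmol, or 10 ng, before losses. A total-protein assay would mostly measure vesicle protein and make the allergen appear weak. Alexa Fluor 647 fluorescence is sensitive enough, however, and reading it after lysis against stock in the same matrix largely removes this risk. The low yield may limit the top of the curve, so small assay volumes are advisable.

The two inhibition curves should therefore essentially coincide over the range tested, with similar slopes and half-maximal concentrations for each donor, and the same plateau if enough cargo is recovered. This would show that the recovered allergen retains the IgE reactivity of the labelled stock.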